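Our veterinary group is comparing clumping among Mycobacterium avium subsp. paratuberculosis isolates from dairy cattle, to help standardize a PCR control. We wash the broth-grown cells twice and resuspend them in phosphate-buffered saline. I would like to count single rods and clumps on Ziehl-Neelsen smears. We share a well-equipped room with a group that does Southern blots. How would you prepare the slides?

Restore the albumin you washed out, then fix with both heat and UV-C. Heated smears shed many cells during staining, even with albumin, and the remainder may misrepresent your suspension. Irradiation makes the protein hold them.

Try bovine serum albumin at a final 0.5%, matching OADC broth. Air-dry a thin 30–50 µL smear, 1 cm wide, and warm it for 2 hours at 65°C. Put it uncovered, sample upward, in your neighbours' UV-C blot crosslinker. Aim for 2.1 J/cm², which takes 2,100 seconds divided by the irradiance in mW/cm², or 10 minutes at 3.5. Stain with your normal precautions for live cells.

This is only a starting point for washed cells. Test a range of exposures on one suspension, with three irradiated and three dark-paper-covered slides each. Count 100 fields blind at 1,000×, and keep the briefest exposure giving many clearly stained bacilli, since UV can reduce acid-fastness. Also stain saline with albumin alone, so that you can distinguish red background and debris from clumps.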